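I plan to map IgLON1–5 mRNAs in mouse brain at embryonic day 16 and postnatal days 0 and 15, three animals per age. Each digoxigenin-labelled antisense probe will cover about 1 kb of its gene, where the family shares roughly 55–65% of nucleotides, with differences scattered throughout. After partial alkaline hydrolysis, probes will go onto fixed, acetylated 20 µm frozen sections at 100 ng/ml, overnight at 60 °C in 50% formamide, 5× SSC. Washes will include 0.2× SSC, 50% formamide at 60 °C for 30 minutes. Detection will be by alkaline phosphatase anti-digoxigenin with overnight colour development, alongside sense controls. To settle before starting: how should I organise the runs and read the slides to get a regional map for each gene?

The colour reports alkaline phosphatase activity, so it could arise from probe bound to its intended transcript, probe bound to a relative, or enzyme already in the tissue.

Binding to relatives deserves thought because sense controls would not reveal it. However, 35–45% mismatch lowers duplex melting temperature by tens of degrees, at roughly one degree per percent, and the 0.2× SSC, 50% formamide wash at 60 °C leaves little margin for mismatches. Hydrolysed fragments could cross-react if they covered long, nearly identical stretches, but scattered differences make that unlikely. A region expressing only relatives should therefore stay blank.

Endogenous phosphatase in vessels, meninges and choroid plexus could show during overnight development. Hot formamide should destroy most of it, and any remainder would also appear on sense slides. Levamisole in the substrate is a cheap additional safeguard.

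The plan should give gene-specific maps as it stands. Cut adjacent series from each brain for the five antisense probes and their sense controls, with a Nissl series for anatomy. Include all three ages in each run, for example one animal per age in each of three runs, and keep development time constant for each probe. Call a region positive when cellular staining exceeds its matched sense control consistently across animals, and score it as absent, weak or strong against an age-matched atlas. Overlapping patterns can be read as shared regional expression. Compare intensity only approximately and within each gene, since probes differ in efficiency and overnight development can saturate.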